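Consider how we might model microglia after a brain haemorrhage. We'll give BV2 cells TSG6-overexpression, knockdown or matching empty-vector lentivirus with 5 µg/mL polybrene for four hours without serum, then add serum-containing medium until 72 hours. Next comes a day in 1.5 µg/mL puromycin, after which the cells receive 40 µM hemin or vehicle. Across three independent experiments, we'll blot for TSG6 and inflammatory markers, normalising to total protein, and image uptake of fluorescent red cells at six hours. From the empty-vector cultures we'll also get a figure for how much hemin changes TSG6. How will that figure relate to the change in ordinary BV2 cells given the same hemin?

Routine lentiviral methods were largely worked out in robust lines such as HEK293T, and they assume that cells return to their usual state after transduction. BV2 cells have stronger innate sensing of viral nucleic acids, and TSG6 is inducible by inflammatory signals, so the vector could raise TSG6 regardless of its insert. To distort the hemin figure substantially, however, that activation would have to persist until the challenge and either use up much of the available response or change sensitivity to hemin.

The timing argues against this. The vector does not replicate, responses to incoming particles generally peak within the first day or so, and hemin arrives about four days after exposure. BV2 cells also share a useful property with the standard lines: they are immortalised and divide quickly, so several divisions separate the challenge from the initial infection and brief serum withdrawal. Both hemin and vehicle cultures have the same history. Any proportional shift in TSG6 cancels in their ratio, while a small added background would compress it only modestly.

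Puromycin is the more recent stress, and microglia can respond to dying neighbours. Resistant cells inactivate the drug, though, and washing before hemin removes most debris. One day at this dose may leave some stressed, untransduced cells, but incomplete selection chiefly dilutes the overexpression and knockdown effects. It would seriously affect the empty-vector comparison only if transduction were poor and much of the culture were still dying during treatment, which should be visible.

The empty-vector figure should therefore be a reasonable estimate of the change in ordinary BV2 cells, with the same direction and roughly the same size. It should be calculated as hemin over vehicle within each empty-vector group, using washed, healthy cultures. An untransduced pair would be needed to claim exact equivalence, but a large discrepancy is not expected.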